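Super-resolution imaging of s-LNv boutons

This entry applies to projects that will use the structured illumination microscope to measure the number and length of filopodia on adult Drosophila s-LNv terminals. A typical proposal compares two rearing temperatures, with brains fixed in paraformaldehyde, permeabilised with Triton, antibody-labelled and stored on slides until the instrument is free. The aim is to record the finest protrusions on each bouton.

1. Book the instrument for the day of dissection and plan to image unfixed brains. Many s-LNv filopodia can be lost to view in fixed, immunolabelled tissue whose arbor appears flawless. Better resolution cannot recover a structure that no longer gives a signal.

2. Use a membrane reporter such as CD8::GFP, identically in both temperature groups. A cytoplasmic fill can leave filopodia undetected even before fixation.

3. Prepare saline containing, in mM, 103 NaCl, 3 KCl, 5 TES, 8 trehalose, 10 glucose, 26 NaHCO3, 1 NaH2PO4, 4 MgCl2 and 1.5 CaCl2. Filter it before use.

4. Dissect a brain, mount it in saline and capture its native fluorescence without waiting. Log the delay and match it between groups, so that time outside the fly is not confused with rearing temperature. Use a confocal if structured illumination cannot image the fresh mount well.

5. Before collecting the main data, record the same terminals live, after fixation alone, and after detergent and staining. Score the images blind. What makes stained brains show fewer filopodia? Our best guess is the processing, through either physical damage or removal of membrane label. This series identifies the stage, and tells you whether slides fixed without detergent would be adequate.

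6. In parallel, keep unfixed brains in saline and image them at equal intervals. Could some protrusions be products of dissection or of the reporter? Some might, though we expect processing to explain more of the gap. Counts that grow in saline implicate dissection.

7. Measure gross arbor shape in separate, fixed flies carrying cytoplasmic Pdf-RFP and no CD8::GFP. Daily changes in spread are weak or undetectable in fixed brains with CD8::GFP under Pdf-GAL4.

8. Collect the filopodia data from fresh brains, and permit fixed slides only when step 5 shows that they retain the protrusions.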